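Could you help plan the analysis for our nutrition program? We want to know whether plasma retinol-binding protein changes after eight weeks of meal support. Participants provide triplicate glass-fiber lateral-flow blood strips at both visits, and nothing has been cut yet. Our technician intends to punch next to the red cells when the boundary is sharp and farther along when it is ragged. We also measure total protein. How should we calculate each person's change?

Your moving punch position could manufacture a change, because material within 5 mm of the cells can yield nearly twofold more protein per area. At both visits, exclude it and extract the whole 5 to 20 mm span. That span is provisional, so verify it by sectioning spare strips every 5 mm. Correct shifts shared across proteins by multiplying each response by its triplicate's mean total protein over its strip's total. Do this within each person and visit, preserving raw readings, so real changes survive. Then divide the follow-up mean by the baseline mean.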